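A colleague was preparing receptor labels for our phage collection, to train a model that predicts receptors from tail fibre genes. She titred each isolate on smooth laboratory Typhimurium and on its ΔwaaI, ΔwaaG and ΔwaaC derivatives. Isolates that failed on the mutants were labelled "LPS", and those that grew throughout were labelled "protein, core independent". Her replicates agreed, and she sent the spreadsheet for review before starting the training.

Training on this sheet could teach the model that some core-dependent phages have no use for the core. All three mutants lack O-antigen as well as core sugars, so proteins normally screened from phages are exposed. An isolate can require a sugar on wild type yet infect every truncation through a porin such as OmpC. Replicates would simply repeat the error.

The most valuable addition is ΔwaaB, which lacks the branch galactose Gal II but stays smooth. She should build it and its complemented derivative, then confirm by silver staining that its O-antigen ladder matches the parent's. A weak ladder would make continued infection ambiguous. She also needs ΔwaaL, which is rough with a complete core.

Next she should titre the isolates again and divide each titre by that on the proper reference. This is ΔwaaL for truncations and wild type for everything else.

She should then measure adsorption on all hosts, however well they plaque. A starting condition is 20 minutes at one phage per hundred cells, refined with a wild-type time course. The fraction bound is 1 − (supernatant titre / cell-free control titre).

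The labels can then follow these rules.

- Failure on ΔwaaB, rescued by complementation, means that wild-type infection requires Gal II, whatever the truncations show.
- Growth on ΔwaaB excludes only a Gal II requirement, so main-chain dependence should be marked unresolved.
- Failure on ΔwaaL means that O-antigen is required and the truncations are uninformative. Better growth there means that O-antigen is a barrier.
- Weak binding to a truncation that plaques normally suggests that the core assists attachment to rough cells.

Finally, she should support Gal II binding by checking that purified parental and complemented LPS block adsorption while ΔwaaB LPS does not. Protein labels need receptor deletions in both smooth and rough cells. With only one phage known to switch this way, she cannot estimate the number of wrong labels without retesting.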